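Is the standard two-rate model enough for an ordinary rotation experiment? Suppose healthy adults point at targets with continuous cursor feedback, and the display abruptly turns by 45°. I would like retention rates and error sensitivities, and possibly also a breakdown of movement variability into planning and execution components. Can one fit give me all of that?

For rates and sensitivities, yes. The breakdown needs more, because the standard model fixes noise while residual variance actually grows during adaptation. Inspect group-averaged residual variance and lag-one autocovariance around onset. A joint rise points toward planning noise, which persists into the next movement, whereas execution noise provokes an opposite correction. If you see that rise, add κ² times the fast state's expected square to fast planning variance, fitting κ and calculating the expectation from the model and schedule only. Recent error might be the real driver, so fit an error-scaled version too.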